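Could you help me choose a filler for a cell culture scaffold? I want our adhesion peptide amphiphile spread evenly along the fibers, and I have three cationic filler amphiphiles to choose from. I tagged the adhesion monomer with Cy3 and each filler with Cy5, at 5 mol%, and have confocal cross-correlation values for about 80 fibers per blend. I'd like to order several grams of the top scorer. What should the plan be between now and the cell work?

Hold the order, because your winner may depend on which monomer carries which dye. Exchanging Cy3 and Cy5 can alter both the mean correlation and its distribution, even at 5 mol% and far from the β-sheet segment. Consistent labeling therefore doesn't guarantee a fair comparison.

1. Make the four missing conjugates and image each blend with reversed labels, keeping the distributions separate. If the fillers change order, or scores move about as much as fillers differ, imaging cannot choose for you.

2. Titrate unlabeled blends with base until circular dichroism near 220 nm plateaus. At fixed total concentration, vary the adhesion monomer's mole fraction x and calculate θmix − [xθadhesion + (1 − x)θfiller]. Deviations exceeding replicate error suggest mixing. Additivity suggests segregation, provided the pure signals differ.

3. Dilute unlabeled equimolar blends and pure fibers 100-fold into D2O, confirm that fibers survive, and follow each monomer's deuteration by mass spectrometry. Their masses must be distinguishable. Well-mixed partners converge in kinetics.

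Buy the filler that steps 2 and 3 both favor. If they disagree, keep the contenders at small scale.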